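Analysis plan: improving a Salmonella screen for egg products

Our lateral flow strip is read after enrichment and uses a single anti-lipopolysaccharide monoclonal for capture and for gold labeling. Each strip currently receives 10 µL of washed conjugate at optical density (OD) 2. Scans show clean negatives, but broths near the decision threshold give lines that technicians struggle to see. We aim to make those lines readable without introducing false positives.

The natural first move is to add gold. That may work, as some strips improve until background caps them around OD 4–6. Others do best near OD 0.5, apparently because surplus detector occupies the sites the identical capture antibody needs. Heavier coating can do likewise, and neither washing nor repeated epitopes guarantees protection. The evidence is thin and conflicting, so we will measure both factors in both directions.

We will first find the least antibody that holds A540/A620 near 3 when OD 1 gold is challenged with salt. Blocked, washed conjugates carrying 0.5, 1, 1.5 and 2 times this amount will be checked spectrally for aggregation, with levels added if needed to bracket our present coating. Every conjugate will be dispensed at OD 0.5, 1, 2, 4, 6 and 8, always in 10 µL.

Each combination will receive duplicate negative, borderline and strongly positive egg broths. We will adopt the stable combination with the darkest borderline line and clean negatives, widening the ranges if it lies at a boundary. Replicate dilution series will then compare its detection limit with today's.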